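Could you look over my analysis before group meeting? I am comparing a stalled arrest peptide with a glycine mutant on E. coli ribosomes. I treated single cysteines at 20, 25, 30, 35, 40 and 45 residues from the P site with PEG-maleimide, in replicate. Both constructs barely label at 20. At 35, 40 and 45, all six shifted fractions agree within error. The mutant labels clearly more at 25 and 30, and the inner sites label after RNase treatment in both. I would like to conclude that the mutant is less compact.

Each shifted fraction depends on how exposed the cysteine is and on the level that construct reaches once its cysteines are outside the ribosome. Raw comparisons mislead when that outer level differs between constructs. Your values at 35, 40 and 45 are flat and equal, so the direct comparison is sound. Rescaling would divide both curves by the same number.

Go ahead as follows.

1. Plot background-corrected shifted/(shifted + unshifted) against distance for both constructs, showing the replicates.
2. Report the differences at 25 and 30 with their uncertainty. More labelling there means the mutant reaches the exit with fewer residues.
3. Show the RNase control alongside, since it confirms that the inner cysteines can react once released.
4. State that the mutant is less compact than the parent peptide within the tunnel.

Keep the claim to overall compaction, because these gels cannot say whether the mutant lost a short helix or loosened throughout. If you also want to discuss stalling strength, that needs its own measurement.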